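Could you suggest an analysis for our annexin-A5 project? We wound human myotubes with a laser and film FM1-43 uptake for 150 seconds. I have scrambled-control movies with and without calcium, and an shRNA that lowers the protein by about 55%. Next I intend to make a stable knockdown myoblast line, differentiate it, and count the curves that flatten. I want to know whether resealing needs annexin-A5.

Your stable line may not fuse, so transduce about eight hours after starting differentiation. With partial depletion, perhaps half the curves will defy classification, which can hide failed repair. Use gridded dishes, photograph and number every target, and look again one hour after wounding. Compare missing wounded cells divided by all wounded cells between knockdown and scrambled cultures, whatever the curves showed. Labs report mixed results, so confirm that disappearance tracks death in your hands: unwounded neighbors should remain in both groups, and attached cells should pass a viability stain.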